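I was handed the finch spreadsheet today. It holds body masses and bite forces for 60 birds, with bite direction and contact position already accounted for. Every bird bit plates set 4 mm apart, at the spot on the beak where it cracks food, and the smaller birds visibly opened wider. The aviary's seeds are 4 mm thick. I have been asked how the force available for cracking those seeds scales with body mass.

I should regress log force on log mass with the values as they stand. Unequal opening angles would worry me if I were after peak force. The best angle can vary with size, so I would then estimate it for each size class before converting any readings.

But these plates match the seeds. Each bird was tested at the gape its food imposes, and any disadvantage at that gape belongs in my answer. I will report the slope and confidence interval as the scaling of bite force at a 4 mm gape.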